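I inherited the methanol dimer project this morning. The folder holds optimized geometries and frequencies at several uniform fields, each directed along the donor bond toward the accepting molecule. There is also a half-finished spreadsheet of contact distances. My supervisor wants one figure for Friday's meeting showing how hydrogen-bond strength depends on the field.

Plot the binding energy, with both methanols separately optimized and dipole-aligned in the same field as the dimer. That gives me D(F) = 2E_methanol(F) − E_dimer(F). The spreadsheet cannot answer the question, since a contact can hold its length while binding grows.

Underneath, I'll plot the donor O–H frequency change from zero field. An increasing red shift is qualitative support above about 0.5 V/Å, but around that value it can accompany flat or slightly weaker binding. That threshold rests on few dimers, so I'll locate methanol's from D.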